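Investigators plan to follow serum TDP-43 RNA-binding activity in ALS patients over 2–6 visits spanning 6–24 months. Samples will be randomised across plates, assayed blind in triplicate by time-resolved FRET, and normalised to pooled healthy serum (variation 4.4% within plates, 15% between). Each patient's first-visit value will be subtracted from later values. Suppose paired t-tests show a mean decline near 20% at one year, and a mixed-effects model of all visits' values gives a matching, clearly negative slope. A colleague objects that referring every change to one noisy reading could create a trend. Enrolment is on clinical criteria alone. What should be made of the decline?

The decline should be accepted as a real fall of about 20% in measured serum activity over a year. A noisy first reading shifts all of one patient's changes together, but across patients those errors go both ways, adding scatter that the paired test already includes. To create a decline, first readings would have to be systematically high, as would happen if patients were selected for high activity or baseline samples shared a plate. Clinical enrolment and randomised plates remove those routes. The mixed-effects model also finds the same fall using all visits' values, without treating the first as a reference, and subtracting a constant cannot alter a patient's slope anyway.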